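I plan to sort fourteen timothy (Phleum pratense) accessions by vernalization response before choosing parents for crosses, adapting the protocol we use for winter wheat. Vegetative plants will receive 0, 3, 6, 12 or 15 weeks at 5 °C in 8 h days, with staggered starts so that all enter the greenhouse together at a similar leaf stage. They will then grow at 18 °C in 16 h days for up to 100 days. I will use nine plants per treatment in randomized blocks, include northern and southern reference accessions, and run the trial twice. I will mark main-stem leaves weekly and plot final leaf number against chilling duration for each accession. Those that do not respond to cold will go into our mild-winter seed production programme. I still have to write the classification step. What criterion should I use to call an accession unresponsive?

Final leaf number works in wheat because the main stem reliably ends in an ear, so fewer leaves means an earlier switch to flowering. Timothy is a perennial, and a shoot can stay vegetative for the whole trial. Its count at day 100 would then reflect only how fast it makes leaves. An accession that never heads could give a flat curve, and I would be selecting it for seed production precisely when it had failed to flower.

That risk seems real at 16 h. Timothy depends heavily on long days, and northern material may need longer ones than I am providing, even after chilling. The northern reference should help expose this. There is also the opposite trap. Timothy can often flower without any cold, so heading in the unchilled plants does not establish that cold has no effect. Chilling might still bring heading forward or induce more tillers, and my main-stem count would miss the extra heads that matter for seed yield.

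Leaves formed during chilling worry me less, since the staggered starts bring everything into the greenhouse at a similar stage. Weekly marking protects against losing count as leaves die, and fifteen weeks should be enough cold to reveal a response. Blocking and repetition cover greenhouse variation. However, timothy outcrosses, so nine plants are nine genotypes, and a nonsignificant slope could simply reflect scatter. I need positive evidence that any difference is small.

I will call an accession unresponsive only if at least eight of nine unchilled plants head in each run, and the confidence intervals, pooled across runs, exclude a chilling benefit greater than about one main-stem leaf, one week to heading, or a fifth more heads per plant. These margins are practical judgments, and I am surer of the requirement for flowering than of the exact numbers. Shoots that remain vegetative will be recorded as not headed and given no final leaf number. Accessions that head poorly in every treatment, or whose intervals are too wide, will stay unclassified and out of the mild-winter programme.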